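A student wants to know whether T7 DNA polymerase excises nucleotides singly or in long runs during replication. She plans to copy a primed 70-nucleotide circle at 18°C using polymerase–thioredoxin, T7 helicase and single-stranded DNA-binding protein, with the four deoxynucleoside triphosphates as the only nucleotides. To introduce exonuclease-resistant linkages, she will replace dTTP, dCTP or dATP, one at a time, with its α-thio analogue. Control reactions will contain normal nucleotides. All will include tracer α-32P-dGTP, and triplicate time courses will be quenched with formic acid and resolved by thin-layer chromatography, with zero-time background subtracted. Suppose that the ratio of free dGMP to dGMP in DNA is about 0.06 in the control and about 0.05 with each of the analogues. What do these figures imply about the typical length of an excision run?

The figures imply that excision runs are short, typically about one or two nucleotides and at most a few. They argue against long runs, although they are not precise enough to show that every event removes exactly one nucleotide.

The labelled dGMP is joined to the chain by a normal linkage in every reaction, so a terminal G can always be removed. A G further back can be released only if the exonuclease first removes everything on its 3′ side, and a phosphorothioate in that stretch will stop it. Single-nucleotide excision should therefore be almost unaffected by the analogues, whereas long runs should be cut short.

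If roughly one linkage in four is resistant, the chance of reaching successive positions falls as 1, 0.75, 0.56 and so on. As rough estimates, runs of two would retain about 88% of the control dGMP release, runs of three 77%, runs of ten 38% and runs of twenty 20%. Runs of ten would thus lower the ratio from 0.06 to about 0.02. The observed 0.05 is about 83% of the control, which fits very short runs.

One might wonder whether the analogues slow the fork and provoke extra excision that hides a larger drop, particularly because dTTP is the helicase's preferred fuel. To conceal runs of ten, however, each analogue would have to roughly double the frequency of excision. The dCTP and dATP substitutions leave the helicase its normal dTTP, yet all three give the same ratio, so such closely matched compensation is unlikely. Expressing release relative to incorporation also allows for differences in the amount of DNA made.

The polymerase therefore removes about six G residues for every hundred it retains, mostly through frequent, brief trimming of the primer end.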